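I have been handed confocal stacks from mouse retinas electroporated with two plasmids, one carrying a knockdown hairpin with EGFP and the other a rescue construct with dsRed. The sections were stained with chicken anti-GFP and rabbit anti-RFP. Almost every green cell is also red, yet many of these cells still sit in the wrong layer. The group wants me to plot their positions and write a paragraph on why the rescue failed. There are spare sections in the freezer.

The colors in these stacks come largely from antibodies bound to the tissue, so red tells me where the anti-RFP stuck. Some rabbit anti-RFP antibodies also bind EGFP. If ours does, my "rescued" group includes cells that received only the hairpin, and a working rescue could look like a failure.

Can the stacks settle this? I expect high overlap from co-electroporation, but I would get it from cross-reaction too. Any red-only cells would tell me just that dsRed gives no green signal. Many anti-RFP antibodies are specific, and the evidence for this fault is qualitative, from one antibody in culture, so I need to test ours in retina.

Above all, I need EGFP-only tissue, which the knockdown-only animals may provide. I will fix, stain and image it alongside dsRed-only tissue exactly as in the experiment, with every antibody present. Then I will measure red in dim through bright EGFP-only cells.

If they are red, I will repeat without the anti-RFP primary. Losing the signal implicates that antibody, while keeping it points to secondary binding, bleed-through or autofluorescence.

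If the antibody is responsible, I will replace it and rerun the controls. I could also image native dsRed in the spare sections without anti-RFP, though I might miss dim cells. Comparing native and antibody signals within a cell would require a far-red secondary, since a red one overlaps dsRed emission.

Next I will set thresholds from the controls, confirm that EGFP-only cells score red-negative while dsRed-only cells remain detectable, and reclassify everything.

To gauge the original error, I can estimate true co-expression as p = (f − c)/(1 − c), where f and c are the fractions of green cells scored red in the experiment and the EGFP-only control. This assumes comparable EGFP levels and complete dsRed detection. If c is near one, the estimate is unstable and I must restain.

Only then will I plot positions and judge the rescue.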